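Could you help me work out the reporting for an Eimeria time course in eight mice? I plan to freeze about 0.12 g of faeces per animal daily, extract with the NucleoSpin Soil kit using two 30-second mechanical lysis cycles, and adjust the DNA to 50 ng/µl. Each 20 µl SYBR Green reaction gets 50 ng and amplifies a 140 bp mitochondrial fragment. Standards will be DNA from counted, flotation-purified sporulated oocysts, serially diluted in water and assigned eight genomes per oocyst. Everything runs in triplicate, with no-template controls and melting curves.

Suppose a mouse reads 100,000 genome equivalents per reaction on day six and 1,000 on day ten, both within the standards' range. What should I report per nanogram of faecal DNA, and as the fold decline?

Let's start with what comes along with the DNA. Faecal inhibitors could delay amplification or dim SYBR Green, while our standards sit in clean water. But the Soil kit is built to remove humic substances and similar compounds, and we add just 1 µl of adjusted extract to 20 µl. To create a hundredfold decline, inhibition would have to delay day ten by about 6.6 cycles more than day six. That is implausible for identically purified extracts with normal curves. A small offset is possible, but there is no reason to expect it to change the picture.

Next we have the handling. Freezing and bead beating help break oocysts but also shear DNA, which a 140 bp target tolerates well. Any consistent shortfall in lysis cancels between days. Tube walls can take up some DNA from very dilute standards in water, inflating our estimates, but that mainly affects stored dilutions at the bottom of the curve. Freshly made standards around 1,000 genomes should be little affected.

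Freezing also stops the oocysts from sporulating, whereas our standards are sporulated. Eight genomes is right for their eight sporozoites, but mitochondrial copies per genome can vary with stage, and faeces may contain parasite DNA from outside oocysts. That limits conversion to oocyst counts, while leaving genome equivalents valid as a unit defined by our standard.

So we divide by 50 ng and report 2,000 genome equivalents per ng of faecal DNA on day six and 20 per ng on day ten. That is a 100-fold decline, equivalent to two log10 units or 99%, for this mouse. We state that the values are calibrated against sporulated oocysts at eight genomes each, and apply no further factor of eight.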